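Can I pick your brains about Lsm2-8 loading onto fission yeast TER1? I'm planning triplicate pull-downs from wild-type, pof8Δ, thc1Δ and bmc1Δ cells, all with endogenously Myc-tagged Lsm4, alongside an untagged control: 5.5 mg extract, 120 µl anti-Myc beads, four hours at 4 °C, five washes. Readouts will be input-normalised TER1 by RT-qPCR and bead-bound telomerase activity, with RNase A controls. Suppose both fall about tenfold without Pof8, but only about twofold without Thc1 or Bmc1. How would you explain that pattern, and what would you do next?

Your pull-down measures how much TER1 is stably associated with Lsm4, so I'd first check whether lower recovery could simply reflect less RNA. Losing Lsm protection should destabilise TER1, but your input normalisation already accounts for that in the qPCR. It doesn't correct the activity assay, which should track the absolute amount of TER1 on the beads. If total TER1 falls substantially, activity should fall further than percentage recovery, so compare activity per recovered RNA before interpreting the matching numbers.

I'd also check whether the deletions reduce Lsm4 capture or Pof8 abundance. A tenfold capture difference is unlikely with the same tag and beads, but a twofold drop in Pof8 after losing a partner is plausible and could explain the milder phenotypes. Blots for recovered Lsm4 and input Pof8 would resolve this.

My reading is that Pof8 is the main factor promoting Lsm2-8 loading or retention on TER1, while Thc1 and Bmc1 assist it, probably by stabilising Pof8 or its binding to the RNA. The parallel fall in activity suggests fewer Lsm-bound enzymes, with those remaining working about normally.

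Next, I'd make the thc1Δ bmc1Δ double mutant and combine each deletion with pof8Δ. A double that stays near twofold would suggest one shared function, whereas a drop towards tenfold would suggest partly redundant contributions. I'd then measure TER1 in Pof8 pull-downs from each single mutant, distinguish precursor from mature TER1, and confirm with tagged Lsm8, since Lsm4 also belongs to Lsm1-7. Complementation and telomere Southern blots would connect the defect to telomere maintenance.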